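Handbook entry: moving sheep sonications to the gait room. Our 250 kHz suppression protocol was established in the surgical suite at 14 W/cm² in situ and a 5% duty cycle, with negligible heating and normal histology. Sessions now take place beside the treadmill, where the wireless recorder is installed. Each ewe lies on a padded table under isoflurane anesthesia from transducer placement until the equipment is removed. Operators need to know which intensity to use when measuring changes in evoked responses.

Settings proven harmless under anesthesia can still disturb awake sheep, which often need about a third of the intensity. These ewes remain anesthetized, so the established setting applies.

1. Check transducer output and coupling, because moving equipment can alter delivery.
2. Confirm stable anesthetic depth, because it affects evoked responses.
3. Sonicate at 14 W/cm² without behavioral titration, because the animal is unconscious, as it was when the protocol was established.
4. Compare responses with baseline and the usual controls, because drift can resemble suppression.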